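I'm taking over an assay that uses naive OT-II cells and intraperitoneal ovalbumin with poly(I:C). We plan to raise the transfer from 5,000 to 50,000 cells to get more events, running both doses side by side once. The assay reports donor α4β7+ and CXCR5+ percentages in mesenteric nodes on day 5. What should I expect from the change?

This is a single endpoint well after a stimulus, so it could conceal an effect that comes and goes. There is one in this system: larger transfers lift the α4β7+ fraction on day 3, against the intuition about competition. To be fooled by it, however, I would have to extend the late result backward.

We make no claim about those earlier days. The quantity wanted is the day 5 percentage itself, and our receptor, adjuvant, route and doses are those for which the α4β7 fractions have converged by then. CXCR5 frequency has no detectable dose dependence either.

I expect similar percentages at both doses. I'll run the comparison as planned and use 50,000 cells for the day 5 assay, with no additional harvest.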